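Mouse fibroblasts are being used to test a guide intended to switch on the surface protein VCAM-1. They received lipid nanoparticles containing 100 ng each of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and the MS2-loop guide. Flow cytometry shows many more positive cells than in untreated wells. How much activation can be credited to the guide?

The equal masses stand out, because surplus MPH can activate promoters without targeting. At MPH dose m, write the positive percentage as P(m) = U + B(m) + G(m): baseline, guide-independent background and guide effect. Subtracting untreated cells leaves B + G, so these data are inconclusive. A scrambled MS2-loop guide gives S(m) = U + B(m), hence G = P − S.

Start near 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide), a provisional ratio for fibroblasts. Vary only MPH, measuring P and S throughout. Keep the lowest dose that nearly maximises G while S stays near U.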